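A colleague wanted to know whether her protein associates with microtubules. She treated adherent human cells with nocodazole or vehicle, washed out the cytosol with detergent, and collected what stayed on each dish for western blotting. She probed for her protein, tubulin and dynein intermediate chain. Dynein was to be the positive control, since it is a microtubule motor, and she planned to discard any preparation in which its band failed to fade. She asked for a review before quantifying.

Change the positive control, because this rule could discard your successful preparations. Nocodazole can raise residual dynein while tubulin falls sharply. Dynactin, BICD2 and LIS1 rise with it, apparently because they gather at the nuclear envelope, which survives extraction. Each band therefore changes by the gain on other retained structures minus the loss from microtubules. That also rules out dynein as a loading control.

Run the experiment this way.

1. Titrate nocodazole by tubulin staining, starting at 6 µM for one hour. A few stable microtubules will persist. Include vehicle and taxol (6 µM, 30 minutes).
2. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve the residue in 8 M urea.
3. Accept preparations in which nocodazole depletes tubulin and either EML4 or MAP4.
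4. If you extend this to discovery, mix isotope-labelled residues equally and calculate normalised log2(drug/vehicle) across replicates. Rank by nocodazole depletion, test sliding windows of ten proteins for microtubule annotation enrichment, and cut off where it disappears for ten consecutive windows.
5. Read a fall as suggesting microtubule association and a rise as suggesting relocation, especially if partners rise together. Do not demand enrichment with taxol, which displaces real binders such as MAP4 and EB3.
6. Image your protein with and without nocodazole, before and after extraction. If its band rose, inspect the nuclear rim first.

A steady or stronger band does not exclude binding, since relocation can mask a loss and weak binders wash away. The fractionation evidence comes from one human line, and the movement of dynein's partners is partly inferred, so measure the increase in your own cells.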